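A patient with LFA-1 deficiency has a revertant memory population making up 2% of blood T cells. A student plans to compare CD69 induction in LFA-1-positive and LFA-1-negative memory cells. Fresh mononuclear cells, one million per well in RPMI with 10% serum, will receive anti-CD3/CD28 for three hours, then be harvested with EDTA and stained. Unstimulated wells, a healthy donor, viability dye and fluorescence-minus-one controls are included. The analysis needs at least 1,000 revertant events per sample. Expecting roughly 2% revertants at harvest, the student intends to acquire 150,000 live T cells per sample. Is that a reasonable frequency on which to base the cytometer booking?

Two percent of 150,000 live T cells is 3,000 revertant events, so the frequency at harvest could fall to about 0.67% before the analysis ran short. The 2% already describes the revertant memory population as a share of all T cells, so I need no further discount for the memory gate.

If the student sees roughly 2% after stimulation, could that number be misleading? Dead cells binding antibody or a badly placed gate could mimic a small positive population, but the viability dye and fluorescence-minus-one controls cover those, and the healthy donor shows where true LFA-1 staining lies. Expansion could not be masking a loss, because three hours is too short for resting T cells to divide.

If far fewer revertants appear, the cause I would suspect first is adhesion. Receptor stimulation activates LFA-1, so the revertants are precisely the cells that could stick to ICAM-bearing monocytes and other neighbours, then remain in the well or be excluded as doublets. With a simple pipette harvest, that would worry me. However, LFA-1 binding depends on divalent cations, and the EDTA harvest removes them. Some conjugates may persist, but they would have to take about two thirds of the revertants with them to threaten the target. Selective death on that scale is implausible in fresh cells over three hours, and LFA-1 should not disappear from the surface in that time. The stimulating antibody may dim CD3 staining, but it acts on both populations, so I see little reason for it to cut their ratio threefold. The unstimulated wells will reveal any smaller shift anyway.

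As for supply, a million mononuclear cells typically include several hundred thousand T cells, which leaves room for ordinary washing losses. A lower T cell fraction in this patient would lengthen acquisition somewhat, but would not alter the revertant yield when the stopping count is set on live T cells.

Roughly 2% is a reasonable planning figure, and I would book the cytometer for 150,000 live T cells per sample as the student intends.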